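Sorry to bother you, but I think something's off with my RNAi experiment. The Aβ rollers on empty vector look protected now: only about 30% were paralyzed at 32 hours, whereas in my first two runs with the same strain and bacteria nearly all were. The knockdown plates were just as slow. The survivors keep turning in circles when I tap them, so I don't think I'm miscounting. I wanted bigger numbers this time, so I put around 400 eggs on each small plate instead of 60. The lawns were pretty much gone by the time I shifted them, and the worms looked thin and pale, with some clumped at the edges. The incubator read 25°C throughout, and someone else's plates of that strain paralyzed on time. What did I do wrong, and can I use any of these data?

Your worms almost certainly starved. The 400 larvae ate the lawn before induction, and starvation stalls growth and can reduce Aβ expression and toxicity. Their thin, pale appearance fits, and your colleague's plates argue against the incubator or strain. Your scoring sounds right too, since rollers that still circle aren't paralyzed. It's an easy mistake when scaling up.

I wouldn't use this run to judge the knockdown. Losing the bacteria also cut off the RNAi, so the similar curves don't mean your gene has no effect. Record it as excluded for starvation. Your first two runs still stand.

Go back to about 60 eggs per plate and get your numbers from more plates. Three or four per condition is plenty, and independent runs add more confidence than extra worms. Start from parents that have been well fed at 16°C for two or three generations, rather than these survivors, because starvation effects can carry over. Before shifting, check that the worms are L3 and have ample lawn left. If food gets tight, seed future plates with five- to tenfold concentrated RNAi culture.

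The empty vector worms should again be nearly all down by 32 hours. If they're still slow with food to spare, pour fresh RNAi plates, restreak the bacteria and borrow your colleague's worms for comparison.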